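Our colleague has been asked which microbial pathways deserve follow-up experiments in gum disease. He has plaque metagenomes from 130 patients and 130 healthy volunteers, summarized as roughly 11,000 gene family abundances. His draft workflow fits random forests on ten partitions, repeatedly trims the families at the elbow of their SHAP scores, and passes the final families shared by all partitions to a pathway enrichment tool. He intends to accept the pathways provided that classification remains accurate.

The enrichment can only reflect the families it receives, and accuracy cannot vouch for that list. Requiring agreement across partitions lets a single low ranking eliminate a family. SHAP can leave few or no survivors where averaged Gini importance, at similar accuracy, leaves a usable set. I recommend rebuilding the input as follows.

1. Keep the ten train/test partitions. In each training set, fit 20 forests, giving each its own seed and held-out validation subset.
2. Average their normalized Gini vectors, available as `feature_importances_` in scikit-learn. Each score sums a family's sample-weighted reductions in the impurity 2p(1−p), with p the patient fraction at a node.
3. Sort the means from high to low, join the curve's endpoints with a line, and retain families ranked ahead of the point farthest below it. Do not impose a fixed count.
4. Refit on the retained families for up to five rounds, recording the lists and median AUC each time.
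5. Tabulate, per round, the families chosen in ten partitions, in eight or more, and in any.

Begin with the round that has the highest median AUC, but go back if it contains only a handful of families. Diseased and healthy plaque may be so distinct that a few families classify well, allowing pruning to remove whole informative pathways unnoticed.

Before running the enrichment, confirm that the unanimous set stabilizes as partitions are added, that the classifier performs well, and that test AUC remains close to the unpruned model's. Selection inflates validation AUC, and picking a round by test AUC makes that optimistic too, so seek confirmation in an independent cohort.

Gini's advantage has not appeared in every lab, so count how often each metric selects each family on these same partitions. Greater repeatability does not prove biological truth. Gini also favors variables with many distinct values, which matters if you add categorical predictors such as smoking status.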